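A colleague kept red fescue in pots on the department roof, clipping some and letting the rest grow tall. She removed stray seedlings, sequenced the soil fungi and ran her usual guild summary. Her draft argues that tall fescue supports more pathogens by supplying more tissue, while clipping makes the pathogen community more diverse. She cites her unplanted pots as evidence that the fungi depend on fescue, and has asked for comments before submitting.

The tissue argument is premature, because the draft never shows that the responding fungi infect fescue. Roof pots readily acquire moss, which stays when seedlings are removed, and moss parasites such as Eocronartium can be counted as plant pathogens. The unplanted pots cannot exclude this, since a grass canopy may shelter both moss and its fungi.

She should break the guild into variants and rank them by their change in mean read share, expressed as a fraction of the guild's change. Next she should check the names and recorded hosts of those at the top. Then she should rerun both models, dropping the leading variant and any specialists on other hosts, and show the estimates beside the originals. Her two claims may be one phenomenon, because knocking back a dominant fungus increases evenness.

If both effects depend on a moss specialist, she has no clear evidence about pressure on fescue. If grass pathogens such as Pyrenophora carry them, tissue supply is worth testing, however dominant they are. Moss remains a thinly documented suspect, so she should consult old photographs and examine moss and fescue tissues separately.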